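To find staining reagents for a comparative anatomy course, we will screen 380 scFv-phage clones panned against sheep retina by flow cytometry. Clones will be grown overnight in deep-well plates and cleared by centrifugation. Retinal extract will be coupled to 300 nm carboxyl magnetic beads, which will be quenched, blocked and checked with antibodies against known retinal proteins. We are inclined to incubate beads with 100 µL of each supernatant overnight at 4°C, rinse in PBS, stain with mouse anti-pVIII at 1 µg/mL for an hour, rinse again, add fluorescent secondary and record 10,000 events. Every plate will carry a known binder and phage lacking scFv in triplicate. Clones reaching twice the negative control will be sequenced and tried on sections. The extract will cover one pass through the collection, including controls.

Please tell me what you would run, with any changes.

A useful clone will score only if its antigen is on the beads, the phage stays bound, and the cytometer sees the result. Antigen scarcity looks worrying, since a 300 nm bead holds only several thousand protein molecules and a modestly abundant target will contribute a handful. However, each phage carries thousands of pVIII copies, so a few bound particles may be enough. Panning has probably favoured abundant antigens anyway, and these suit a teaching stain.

One cutoff must serve 380 untitred supernatants, so I also need to know whether background rises with phage concentration. Anti-pVIII labels any adhering particle, and triplicates of one negative preparation cannot show whether high producers would pass on yield alone.

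Rinsing first looks protective, and it took an experiment to suggest otherwise. Background can climb at high titre after an early rinse, yet tends to stay level when the antibody goes in with the supernatant still present. Support for this is narrow, so it needs checking on your beads.

Take eight wells from the control allocation, leaving at least duplicates on each plate. Run scFv-free phage at 10^8, 10^9 and 10^10 per mL, plus the known binder, with and without the first rinse. Unless omitting it worsens background or loses the binder, screen the collection by adding anti-pVIII at 1 µg/mL straight into the bead and phage mixture for an hour, washing afterwards and adding secondary. Sequence the twofold hits and try them on sections.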